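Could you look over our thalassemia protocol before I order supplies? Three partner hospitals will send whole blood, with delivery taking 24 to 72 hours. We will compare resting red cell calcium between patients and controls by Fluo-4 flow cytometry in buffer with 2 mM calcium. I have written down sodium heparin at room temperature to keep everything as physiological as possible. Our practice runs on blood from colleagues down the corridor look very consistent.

Order citrate-phosphate-dextrose-adenine (CPDA) tubes and 4°C shipping boxes. That change matters most. Heparinized blood does not stay physiological for days in the warm: it acidifies, its cells run short of energy, and even healthy ones read high in calcium buffer. Arriving fueled and intact appears more important than pumping along the way, and citrate's calcium binding hardly shifts the fresh baseline.

1. Have each hospital fill the tubes fully, refrigerate immediately and put padding between blood and cold packs.
2. Ask for a healthy sample in every box, handled just like the patients' samples.
3. Keep glucose and calcium in your wash and loading buffers. Follow the signal until any initial surge settles, then always use that waiting time.
4. Measure hemolysis, since the abnormal cells may be the first to burst.

Rehearse before recruiting. Experience elsewhere is mixed, and the support comes from microscopy of healthy cells, leaving cytometry untested. Run patient and control blood fresh, then after one, two and three days of chilled storage with occasional agitation. If the change rivals your expected group difference, measure at the hospitals.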